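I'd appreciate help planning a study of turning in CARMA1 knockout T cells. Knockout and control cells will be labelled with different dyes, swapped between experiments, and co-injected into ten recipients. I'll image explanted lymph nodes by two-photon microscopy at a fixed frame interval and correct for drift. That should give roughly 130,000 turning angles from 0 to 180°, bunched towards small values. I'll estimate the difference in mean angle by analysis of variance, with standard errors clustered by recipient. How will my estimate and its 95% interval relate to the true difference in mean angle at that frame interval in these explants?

Your angles are bounded and skewed, so it is fair to ask whether analysis of variance will mislead. Estimating a difference in means doesn't require normal observations, however. What matters is the distribution of the recipient-level differences, each averaging roughly 13,000 angles. Skew would only hurt if those were themselves very lopsided or one mouse dominated. Unsigned angles from 0 to 180° have no wraparound problem, and clustering handles the dependence within tracks and nodes.

The dyes do more than label. They can slow cells at high loading, sensitize them to light, and differ in brightness and therefore in tracking precision. A balanced swap cancels these effects unless a dye affects one genotype much more than the other, which I have no particular reason to expect. Injection, dissection, mounting adhesive, temperature and oxygenation can also alter motility, but both populations share them, and your target is behaviour in these explants. Drift correction is likewise shared.

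Position error deserves a thought because it inflates angles most when steps are short, so a slower genotype could seem to turn more. At typical frame intervals, T cells move a few micrometres, against a centroid error of roughly a few tenths of a micrometre. Much of the resulting bias is common to both groups. It would become important if one population were largely arrested or the frames very closely spaced, and nothing here suggests either.

Your estimate should therefore be approximately unbiased, and the interval should contain the true difference in about 95% of repeated studies. Include recipient and dye in the model, and use a small-sample cluster correction with about nine degrees of freedom, since uncorrected intervals from ten clusters run somewhat narrow. The width will mainly reflect how much the genotype difference varies among your ten recipients, and you needn't transform the angles.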